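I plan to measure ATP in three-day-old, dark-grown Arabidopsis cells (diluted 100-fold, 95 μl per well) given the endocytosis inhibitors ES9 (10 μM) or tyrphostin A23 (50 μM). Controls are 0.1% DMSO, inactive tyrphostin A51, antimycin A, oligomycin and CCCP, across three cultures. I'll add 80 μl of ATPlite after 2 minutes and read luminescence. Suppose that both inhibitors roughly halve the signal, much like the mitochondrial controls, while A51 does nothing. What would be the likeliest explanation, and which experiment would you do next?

Let's first see whether two minutes is long enough. As rough figures, plant cells hold 100 nmol of ATP per gram and make 1,000 to 2,000 nmol per gram per minute, so the pool turns over in seconds. These dark-grown cells have no photosynthesis to fall back on. If mitochondrial supply fails, we can easily lose half the ATP in time, with glycolysis supporting the remainder. Blocking endocytosis alone should not do that. Oxygen is unlikely to run out in such a dilute suspension, and the small amount of ATP should not saturate the reagent.

Could we simply be killing cells? We would need about half of them to die and their ATP to be destroyed within two minutes, since ATP that merely leaks into the well is still measured. That would be extraordinary at 10 to 50 μM, whereas metabolic depletion naturally runs at this speed. Fluorescein diacetate staining would confirm viability cheaply.

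We could also be dimming the luciferase reaction. After reagent addition, we still have about 5 μM ES9 or 27 μM A23. However, two different structures would each have to halve the light while the related A51 does nothing. That is unlikely, and spiking both into an ATP standard would settle it.

The likeliest explanation is that both compounds really deplete ATP by impairing mitochondrial energy production. Both are lipophilic weak acids, so we would suspect proton shuttling, but ATP alone cannot distinguish that from respiratory or ATP synthase inhibition. Next we should measure oxygen consumption in a denser suspension, adding each compound after oligomycin, with CCCP, A51 and DMSO for comparison. An uncoupler will restore rapid respiration, as CCCP does, whereas an electron transport or ATP synthase inhibitor will not.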